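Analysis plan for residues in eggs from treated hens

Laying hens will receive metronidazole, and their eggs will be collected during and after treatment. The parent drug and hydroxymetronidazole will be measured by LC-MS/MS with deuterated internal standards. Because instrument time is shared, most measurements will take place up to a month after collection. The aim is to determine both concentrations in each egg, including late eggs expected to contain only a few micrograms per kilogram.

The main safeguard is freezing on the day of collection. Both analytes keep for a month at −20 °C, whereas the same time at 4 °C can remove well over half of each. Neither internal standards added at extraction nor freshly spiked controls would expose that loss.

1. On receipt, each egg will be homogenised and a portion assayed. The remainder will be frozen immediately in single-use aliquots, since later freezing saves only what is left. Eggs will be pooled only to make uniform control material.

2. For any sample refrigerated for a month, the expected concentration will be the starting value multiplied by 0.40 for metronidazole and by 0.25 for hydroxymetronidazole. For other durations, each factor will be raised to the number of months. This assumes first-order loss, which is unproven.

3. Both predictions will be compared with their quantification limits, allowing for variation between eggs. If either is near or below its limit, solid-phase extraction with concentration will replace the routine preparation.

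4. Matrix-matched standards will run from below the lowest prediction to above the highest starting value, within the validated range. An egg starting with 2 µg/kg of metabolite, for example, would need standards below 0.5 µg/kg after a refrigerated month.

5. Replicate stored aliquots from dosed hens will be measured against fresh standards after two weeks, leaving time to change methods, and again with the final batch. The retained fraction will be the stored result divided by the initial result. Spiked egg will not be substituted, because it may behave differently.

6. Results will be reported uncorrected, with storage time and temperature. A negative after weeks of refrigeration will not count as evidence of an originally residue-free egg.

The planning factors have limited support and may vary with concentration and between intact and homogenised eggs. Repeated thawing or freezing beyond a month will require a separate stability check.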